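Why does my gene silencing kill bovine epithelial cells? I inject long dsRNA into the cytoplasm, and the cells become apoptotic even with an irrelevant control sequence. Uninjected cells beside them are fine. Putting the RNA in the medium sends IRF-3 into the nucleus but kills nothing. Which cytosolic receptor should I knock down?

That nuclear IRF-3 suggests your cells have working endosomal TLR3 signalling. They may tolerate it only while cFLIP holds back caspase 8. Injected RNA also activates PKR, which stops cFLIP being replenished, and injection does not guarantee that endosomes stay uninvolved.

Remove PKR and TRIF individually and together, then time deaths across 3–24 hours. Also test a six-hour pretreatment with 20 µM chloroquine, and check whether cFLIP knockdown makes external RNA lethal. This cooperation is known from HeLa, so let those tests decide whether it applies to cattle.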